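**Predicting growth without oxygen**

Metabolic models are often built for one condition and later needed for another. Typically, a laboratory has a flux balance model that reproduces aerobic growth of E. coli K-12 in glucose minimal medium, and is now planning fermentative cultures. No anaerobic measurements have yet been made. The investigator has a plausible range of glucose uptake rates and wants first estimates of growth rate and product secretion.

Closing oxygen uptake must be accompanied by new maintenance parameters. Total ATP maintenance is J = NGAM + GAM × μ, the sum of a constant cost and one proportional to growth rate μ. Because it is fitted, it absorbs errors in the model's ATP production. It reaches about 70 mmol/gDW/h in fast aerobic growth, against a nearly constant 20 in fermentation. Aerobic parameters can thus depress predicted growth by a third to a half at high uptake, although the error shrinks or even reverses at slow growth.

Lacking data, set GAM near zero and NGAM near 20 mmol/gDW/h, and vary both to show sensitivity. This total includes protein polymerization, so the old GAM must go. In the biomass reaction, change ATP, water, ADP, phosphate and protons together, retaining ATP incorporated as a building block.

Distrust these defaults at low uptake, since at 2.5 ATP per glucose, maintenance alone consumes 8 mmol glucose/gDW/h. Agreement among laboratories is incomplete, so check acetate, ethanol and formate predictions once cultures are running, and refit both parameters.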